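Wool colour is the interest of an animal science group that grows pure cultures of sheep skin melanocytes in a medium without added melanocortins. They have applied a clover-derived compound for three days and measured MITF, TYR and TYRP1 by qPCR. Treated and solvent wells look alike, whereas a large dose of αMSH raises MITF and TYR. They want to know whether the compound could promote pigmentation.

Suppose transcription rises only when g × s exceeds a threshold T, where s is the αMSH signal and g is the compound's amplification. Removing keratinocytes brings s near zero, so even a large g changes nothing. The positive control supplies a large s and reveals nothing about g.

It follows that s should sit just below T. Titrate αMSH, keep the highest inactive dose, and compare compound plus that dose against that dose alone before declaring inactivity. The B16F10 starting guess, 0.2 nM, has slim support and needs checking in sheep cells.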